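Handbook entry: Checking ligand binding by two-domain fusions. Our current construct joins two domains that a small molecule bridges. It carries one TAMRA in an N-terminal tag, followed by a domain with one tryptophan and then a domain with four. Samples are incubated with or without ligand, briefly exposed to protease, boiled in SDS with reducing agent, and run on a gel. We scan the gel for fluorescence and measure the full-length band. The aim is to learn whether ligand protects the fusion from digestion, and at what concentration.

Use the construct as it is. Domain order matters when a sensor must brighten because binding relieves tryptophan quenching in the folded protein. Such a sensor should start with the tryptophan-rich domain directly after its single dye. Here, every sample is denatured before it is read. Any difference in quenching between the free and bound forms is gone by then, and the dye simply reports how much intact chain remains. Reversing the domains is unnecessary.

1. Find a protease dose and time that remove most of the full-length band without ligand. Too little digestion leaves no room to see protection, while too much can overwhelm it.

2. Dispense equal amounts of fusion into a ligand series, with the same solvent concentration throughout, and allow binding to equilibrate. Solvent alone can alter digestion.

3. Include undigested samples with and without ligand. They define the starting amount and should give matching bands.

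4. Digest an unrelated protein with and without the highest ligand concentration. This reveals whether the compound merely inhibits the protease.

5. Start the digestions at staggered intervals, stop each after the same time with a suitable inhibitor, and boil promptly in reducing SDS buffer. A protease that remains active can rapidly cut the protein as it unfolds.

6. Load equal volumes and scan below detector saturation, alongside a dilution series of undigested fusion. The series confirms that intensity is proportional to amount.

7. Subtract local background and calculate the fraction remaining as the digested full-length intensity divided by the undigested intensity. Exclude smaller bands, because fragments can retain the dye.

8. Plot this fraction against ligand concentration, fit a four-parameter logistic curve, and repeat independently. Report the midpoint as the concentration giving half-maximal protection. It depends on the digestion conditions, so it should not be presented as a dissociation constant.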